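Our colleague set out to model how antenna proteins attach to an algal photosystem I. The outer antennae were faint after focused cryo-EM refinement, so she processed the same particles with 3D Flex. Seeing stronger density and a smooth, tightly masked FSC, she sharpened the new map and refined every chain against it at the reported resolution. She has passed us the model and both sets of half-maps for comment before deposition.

The model may be sound, but the masked curve cannot establish that. Flexible refinement applies one learned deformation model to both halves and may leave them with matching noise. Where this falls outside the protein, tight masking erases the warning.

She should plot unmasked and equally masked FSCs from both pairs of unfiltered half-maps, through to Nyquist. Persistent or rebounding high-frequency correlation in only the flexible pair suggests overfitting. In both pairs, it calls for a search for duplicates or another common cause.

If only the flexible pair shows it, her refinement needs redoing. That map should serve just for outer antennae whose local resolution is comfortably coarser than where the anomaly begins. She should filter it to that local resolution and place known antenna folds with distance restraints, making no claims about side chains. All chains should then be refined against the focused map with reference restraints, followed by checks of helix placement and model-map FSC.

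A clean unmasked curve would support keeping her improved map, to its local resolution, without proving it unbiased. The deposition should include both curves and identify each region's map.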